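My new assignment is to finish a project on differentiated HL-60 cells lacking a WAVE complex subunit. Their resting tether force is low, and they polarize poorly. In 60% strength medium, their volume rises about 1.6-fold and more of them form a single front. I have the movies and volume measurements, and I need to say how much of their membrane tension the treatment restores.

It may restore none. Swelling demands 1.6^(2/3), or about 1.37 times the area, while neutrophils carry roughly 100% extra. Folds apparently open at nearly constant tension, even when resting tension is low, so I predict a force ratio near 1.0. Better polarity could reflect shape, curvature or osmotic effects.

Findings vary between labs, so I must check. I will pull tethers from the same cells before and after dilution, alongside an isotonic sham, with enough pairs to resolve a meaningful rise. I will invoke tension only if force increases.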